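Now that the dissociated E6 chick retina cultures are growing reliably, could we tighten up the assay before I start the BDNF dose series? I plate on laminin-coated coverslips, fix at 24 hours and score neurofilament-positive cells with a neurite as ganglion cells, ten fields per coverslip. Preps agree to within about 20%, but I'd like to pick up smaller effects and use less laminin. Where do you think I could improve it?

First, change how you identify ganglion cells. In E6 chick retina, precursors of every neuronal class transiently express neurofilament-M, so your count probably includes other cells that could dilute or mimic a BDNF response, even if you require a neurite. Co-stain a spare coverslip for Brn3a to check the overlap, though it may miss some ganglion cells. Islet1 is less suitable by your endpoint, as it also labels other neurons, including cholinergic amacrine cells.

For precision, run every dose and a vehicle control within each prep, then analyse with prep as a block, so that the 20% variation largely drops out.

1. Use three coverslips per condition and at least four independent preps, treating the prep as your n. Try 0, 0.1, 1, 10 and 100 ng/ml BDNF, diluted with 0.1% BSA to limit losses to plastic.

2. Score all Brn3a-positive cells, then the fraction with a neurofilament-positive neurite longer than two cell diameters. BDNF can affect both survival and outgrowth, and your current score merges them.

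3. Image about twenty fields at preset positions and score blind, aiming for at least 200 Brn3a-positive cells per coverslip. Add DAPI to check plating density.

4. Fix a set at three to four hours as a starting count, and pilot a 48 hour endpoint. If most control cells survive to 24 hours, BDNF has little to rescue.

5. To save laminin, precoat with poly-L-ornithine or poly-D-lysine at 0.1 mg/ml, rinse well, and invert each 12 or 13 mm coverslip on a 30 to 40 µl drop on Parafilm in a humid box. Compare 2, 5 and 10 µg/ml with your current coating.

Choose the lowest concentration that gives consistent outgrowth, and keep that laminin lot for the whole series.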